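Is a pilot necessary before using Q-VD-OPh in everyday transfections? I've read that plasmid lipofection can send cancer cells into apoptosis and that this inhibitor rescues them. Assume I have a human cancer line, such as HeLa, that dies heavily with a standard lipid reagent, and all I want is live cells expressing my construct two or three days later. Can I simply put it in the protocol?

Yes, start using it with your next transfection. Bring the growth medium to 100 µM by diluting a 50 mM DMSO stock 1:500, allow 20 minutes, then add your complexes. Maintain that level for 48 hours, even if you feed the cells. For a day-three readout, follow with two washes and normal medium, as the benefit holds to day four at least.

Yours is exactly the case it suits, and the effect is established in HeLa and AsPC-1. A sensitive line can lose over half its cells, with caspase-dependent apoptosis responsible for much of that. In HeLa, inhibition can give around three times the expressing fraction by microscopy, though a mild protocol may see less.

Carry vehicle and untransfected controls within the real experiment, and include floaters in your counts, because the attached layer can hide the damage.

A preliminary comparison is for people moving to primary cells, RNA or another type of reagent, and anyone studying caspase-dependent processes should omit the drug. For your short-term expression work, go straight ahead with it.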